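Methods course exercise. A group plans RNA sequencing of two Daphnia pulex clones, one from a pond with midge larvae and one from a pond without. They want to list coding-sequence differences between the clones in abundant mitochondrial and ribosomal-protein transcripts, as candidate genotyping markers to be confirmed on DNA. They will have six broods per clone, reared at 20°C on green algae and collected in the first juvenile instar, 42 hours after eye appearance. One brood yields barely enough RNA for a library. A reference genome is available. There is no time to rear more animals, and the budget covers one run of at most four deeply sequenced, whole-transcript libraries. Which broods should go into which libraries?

The group has twelve broods and at most four libraries, and a single brood barely supplies one library. Using one brood per library would leave eight unused while risking failed preparations or heavily duplicated reads, with no chance to rear replacements.

The usual objection to pooling is that it hides variation among biological replicates. That objection comes from comparing expression levels, where the variation is needed to judge a difference. Here the aim is to read sequences, and broods from one clone should have essentially the same genotype. Pooling them loses almost nothing relevant and supplies more starting molecules.

Small differences in developmental timing, or in the clones' responses to predators, could change transcript abundance. They would not change the inherited sequence, though, and mitochondrial and ribosomal-protein transcripts should be deeply covered regardless. Having only one clone per pond would undermine a claim about adaptation to midges, but the group only wants markers that distinguish these two clones.

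Unequal expression of alleles could make a heterozygote look homozygous, and RNA editing or reads from related gene copies could mimic a variant. No allocation of broods would cure those problems, and the planned DNA confirmation is the right place to catch them.

That leaves the choice between one and two pools per clone. One pool of six would probably find the same variants, but three broods already give about three times the minimum input. A second library fits the budget, protects against a failed preparation and helps expose errors introduced during amplification.

I would randomly divide each clone's six broods into two pools of three, making four libraries and never mixing the clones. After aligning to the reference, shortlist well-covered coding sites where both libraries of a clone agree and differ from both libraries of the other. I am confident this design suits the purpose, although the number of markers it yields will depend on how closely related the clones are.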